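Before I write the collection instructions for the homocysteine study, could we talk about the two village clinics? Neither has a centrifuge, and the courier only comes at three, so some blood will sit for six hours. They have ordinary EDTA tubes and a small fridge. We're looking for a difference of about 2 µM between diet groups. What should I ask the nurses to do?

Ask them to chill each EDTA tube immediately and keep it cold until it reaches your centrifuge. At room temperature, blood cells release enough homocysteine to add roughly 1 µM per hour, which could swamp your 2 µM difference. Prompt cooling largely prevents this for six hours.

I would give the nurses these instructions:

- Take morning blood after an overnight fast, with the participant seated for ten minutes first.
- Fill the tube, invert it gently eight times, and put it straight into iced water for ten minutes. If there is no ice, use a pot of water chilled overnight in the fridge.
- Store it upright at 2 to 8 °C, away from the door and freezer compartment. Never let it freeze.
- Record the draw time, chilling time and daily minimum and maximum fridge temperatures. Flag any tube left out, but still send it.
- At three, pack the tubes in a cool box, with padding between them and the ice packs.

At the laboratory, have someone ready to spin them on arrival at about 2,000 g for ten minutes at 4 °C. Record the time and freeze the plasma, preferably at -80 °C. Book both diet groups across the same clinics and appointment times, because unequal delays could create a false diet effect.

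Before recruiting, try the routine with paired tubes from about ten volunteers at your laboratory. Spin one immediately and hold the other cold for the longest expected delay, including the drive. I would want an average rise below about 0.5 µM. Send a temperature logger on a real courier run too.

If cooling proves unreliable, use acidic citrate tubes designed for homocysteine at every site, since their results are not interchangeable with EDTA values. Alternatively, lend each clinic a small centrifuge so the nurses can separate and refrigerate plasma within 30 minutes.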